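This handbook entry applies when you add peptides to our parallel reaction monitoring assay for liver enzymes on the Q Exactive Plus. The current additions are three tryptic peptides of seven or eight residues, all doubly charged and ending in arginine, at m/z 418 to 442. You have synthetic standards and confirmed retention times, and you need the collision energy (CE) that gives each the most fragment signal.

Fragment signal comes from ions that form and then survive. Short peptides like these probably cleave so easily that extra energy destroys useful fragments.

1. Start at direct CE 10, the instrument minimum, because these peptides usually do best at 10-12. Converting the customary normalized energy of 27 gives about 21, roughly double that.
2. Add 2 per injection until fragment areas clearly fall, because individual peptides can differ.
3. If signal only declines, keep 10 and record "maximum at instrument limit", because the true optimum could be lower.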